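**Timing of particle preparation**

Components left together can keep reacting, so their starting form dwindles as later forms accumulate.

The cellular cofactor NADP is an example. Its two forms probably decay and interconvert in ordinary extracts awaiting analysis. Losses can differ between groups, so a pool that really fell may appear to rise.

Likewise, when a chitin fragment is applied to roots to test their sensitivity, root enzymes chop it into weaker pieces within minutes. The cells meet less than was added and seem unresponsive. In both cases, elapsed time alters the material.

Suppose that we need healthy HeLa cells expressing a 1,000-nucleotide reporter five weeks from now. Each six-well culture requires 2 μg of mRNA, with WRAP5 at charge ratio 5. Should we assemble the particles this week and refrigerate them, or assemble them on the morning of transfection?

Our changing material is the peptide:mRNA mixture, and what probably dwindles is membrane-damaging free peptide. Unlike the cofactor or the chitin, this is worth losing. Mixing that morning risks a fifth or more of maximal lactate dehydrogenase (LDH) release. On limited evidence, particles aged 30–90 days cause very little and still express well, so assemble early.

1. Add mRNA to peptide (3 nmol per μg), using equal volumes in 5% glucose.
2. Wait 30 minutes, sonicate for five, and store at 4 °C.
3. Transfect aged and fresh particles on one plate, serum-free for four hours.
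4. Choose the aged batch if 24-hour LDH release is lower and expression is adequate.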